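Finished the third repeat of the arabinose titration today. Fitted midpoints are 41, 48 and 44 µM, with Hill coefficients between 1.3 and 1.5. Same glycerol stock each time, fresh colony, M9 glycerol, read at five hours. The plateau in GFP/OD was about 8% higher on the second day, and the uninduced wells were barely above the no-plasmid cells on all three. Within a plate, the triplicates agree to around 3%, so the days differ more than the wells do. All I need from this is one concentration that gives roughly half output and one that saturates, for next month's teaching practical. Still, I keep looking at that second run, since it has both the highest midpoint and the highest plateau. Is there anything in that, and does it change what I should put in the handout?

There's nothing in the second run to worry about, and it doesn't change the handout. Midpoints within 10% of their mean and an 8% difference in plateau are good reproducibility. Days normally differ more than wells, which share a culture and dilution series. And with three runs, the one with the highest midpoint will also have the highest plateau one time in three by chance. The two estimates also tend to rise together in a fit.

For the handout, I'd use these:

- Use 45 µM arabinose for roughly half output. Your three fits put that at about 48 to 53% of maximum.
- Use 2 mM for saturation, which your fits put above 99%. If your titration stopped at 1 mM, use that, as it gives about 98 to 99%.

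Keep the same stock, M9 glycerol and five-hour read, and include an uninduced well and a medium blank. Have students subtract the uninduced GFP/OD and express their result as a percentage of their own saturated culture, which cancels most of the daily variation in plateau. Tell them to expect roughly 40 to 60%.

To make pipetting easy, hand out 10× stocks at 450 µM and 20 mM, so both additions are 20 µL into 180 µL of culture. You don't need a fourth repeat.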